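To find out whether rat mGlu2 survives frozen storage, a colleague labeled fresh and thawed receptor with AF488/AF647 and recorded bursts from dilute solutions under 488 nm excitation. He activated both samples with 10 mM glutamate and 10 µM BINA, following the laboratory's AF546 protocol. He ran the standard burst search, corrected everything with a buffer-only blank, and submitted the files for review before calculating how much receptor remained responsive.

The detail that stands out is 10 µM BINA under a 488 nm laser. That dose suits green-excited donors, but with blue light BINA adds fluorescent background that a buffer-only blank misses. Dim bursts can disappear, and any uncorrected donor counts lower apparent FRET, so the responsive fraction may be wrong in both samples.

He should repeat the recordings at 1 µM BINA, keeping glutamate and the solvent fraction unchanged. With saturating glutamate, this amount is reported to reorient the receptor fully without masking bursts. Reprocessing the old files cannot retrieve events that were drowned out.

Each ligand condition also needs its own protein-free blank, with a rate well below the burst-search threshold. For each channel, he should multiply that rate by burst duration and subtract the product from the raw counts. These blanks will show how large the effect is, which matters because the existing evidence is one qualitative observation. Finally, he should confirm saturation for his rat construct by comparing both doses on an AF546 reorientation sensor.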